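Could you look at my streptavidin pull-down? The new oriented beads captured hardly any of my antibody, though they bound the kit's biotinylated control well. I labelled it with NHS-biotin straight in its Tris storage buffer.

The Tris is almost certainly the problem. Its primary amine competes with the antibody's lysines for NHS-biotin, so your antibody probably carries very little label. The control shows that the beads are working.

You can relabel the same antibody. Exchange it thoroughly into PBS at pH 7.2 to 8, using dialysis or two spin desalting columns, and aim for 1 to 2 mg/ml. If the stock contains BSA or gelatin, remove that first with protein A or G. Dissolve fresh NHS-biotin in dry DMSO just before use, add a 20-fold molar excess (about 13 µl of 10 mM per mg of IgG), and leave it for 30 to 60 minutes at room temperature. Quench with 50 mM Tris, then desalt twice or dialyse.

That last cleanup matters, because leftover free biotin blocks streptavidin. If you skipped it last time, it probably contributed too, so start with fresh beads.

Before repeating the pull-down, spot the old and new preparations on nitrocellulose, block with BSA rather than milk, and probe with streptavidin-HRP. A weak old spot and a strong new one confirm the diagnosis. If a well-labelled antibody still fails to bind, dialyse it further, and then try a reagent with a longer spacer, such as NHS-PEG4-biotin.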